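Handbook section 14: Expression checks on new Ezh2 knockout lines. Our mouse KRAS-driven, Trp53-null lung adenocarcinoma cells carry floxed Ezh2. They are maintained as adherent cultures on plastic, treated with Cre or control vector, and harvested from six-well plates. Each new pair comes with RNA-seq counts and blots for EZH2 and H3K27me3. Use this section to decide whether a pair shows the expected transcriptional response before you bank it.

These counts reflect genes being released as dividing cells lose H3K27me3. In lung tumoroids and tumors, Hox genes stay silent after Ezh2 deletion, probably because their promoters keep the mark. Our cells grow as monolayers, where Hox genes do respond, so the usual check applies.

1. Confirm loss of EZH2 and global H3K27me3, because this establishes the knockout.
2. Inspect absolute Hox counts, because ratios between near-zero values mean little.
3. Use increased Hox expression as the positive control, since it is expected on plastic, and bank pairs that pass.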